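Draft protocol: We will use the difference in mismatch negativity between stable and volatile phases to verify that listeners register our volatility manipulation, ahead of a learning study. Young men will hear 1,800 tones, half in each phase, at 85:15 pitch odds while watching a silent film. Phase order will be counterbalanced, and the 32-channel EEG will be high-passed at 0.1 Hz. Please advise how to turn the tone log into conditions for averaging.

Comments: Fatigue might seem likely to masquerade as a phase effect, but counterbalancing deals with that.

More consequential is that a fixed supply of data must be divided four ways to measure a small contrast. Any eligibility rule shrinks those portions further, and their errors combine, so a definition chosen for purity can leave the contrast unresolved.

The customary demand for five identical preceding tones would leave you around 60 trials per cell, still carrying slow drift. The mismatch would be obvious, yet its modulation could be missed, and you might abandon a manipulation that works. Two preceding tones serve this comparison better, although two isn't known to be the optimum.

1. In both phases, label every pitch change that follows at least two identical tones as a deviant.
2. Label the third tone of each run as a standard.
3. Tally all four cells from the log, expecting roughly 115 deviants and 85 standards per phase before artefact rejection.
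4. Register this as the primary analysis, covering central electrodes around and just before 200 ms.
5. Repeat with five predecessors to compare estimates and confidence intervals, but base the manipulation check on the two-tone result.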